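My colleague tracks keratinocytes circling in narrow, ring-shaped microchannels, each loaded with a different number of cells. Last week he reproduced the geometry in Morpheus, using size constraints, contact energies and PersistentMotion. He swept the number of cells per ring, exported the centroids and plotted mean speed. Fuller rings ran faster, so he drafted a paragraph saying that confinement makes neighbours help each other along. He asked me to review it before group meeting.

Most people would first add random seeds and see whether the error bars stay tight. That tests only reproducibility, and a flaw in the update rules reproduces perfectly well. A Potts cell is a collection of pixels that size constraints do not necessarily hold together. When propelled against a neighbour in a channel, it can come apart, filter through and reassemble beyond it. Its centroid then records fast travel where there should have been a queue.

My main request is that he add ConnectivityConstraint and repeat the entire occupancy sweep, leaving everything else alone. Fuller rings may then turn out to be slower, which would overturn his paragraph.

To interpret that rerun, he should replay the original crowded rings with a different colour for every cell. He should also count each cell's connected pieces, allowing for any periodic boundary, and plot the share of broken cells against occupancy. How much this matters at his settings cannot be known in advance.

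The constraint also refuses some moves, so he must check that a cell alone in a ring still travels realistically. He should retune it if necessary, then repeat the comparison over reasonable propulsion strengths and contact energies. A gain in speed that disappears with the breakage is an artefact. One that survives deserves runs with adhesion and the other terms removed one at a time.

Finally, he should compare persistence with the recordings at the observed occupancies. After dropping the settling period, he can take unit headings e over about 50 Monte Carlo steps and calculate C(τ) = ⟨e(t)·e(t+τ)⟩. He should fit φ·exp(−τ/τp) at nonzero lags and inspect the fit, remembering that the ring itself turns the cells. Higher speed without longer τp would deepen my doubts. Clustering and alignment are worth comparing too, but local streams also appear in unsuccessful models.

Until then, the paragraph should wait.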